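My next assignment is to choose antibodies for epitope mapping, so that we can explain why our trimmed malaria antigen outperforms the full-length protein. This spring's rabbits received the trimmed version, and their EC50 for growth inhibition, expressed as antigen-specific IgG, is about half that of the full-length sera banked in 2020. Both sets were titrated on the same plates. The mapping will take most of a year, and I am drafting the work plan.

Before explaining this advantage, I must establish that it exists. Limited evidence shows that rabbit cohorts given identical vaccines can differ two- to threefold in specific IgG potency, and shared plates cannot correct that. I will randomize one batch among trimmed antigen, the original full-length regimen and negative controls, immunize them together, and map only if their EC50 ratio and its confidence interval support an advantage. The banked sera serve only as checks: against their original values for drift, then against the fresh full-length group for cohort or lot effects.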